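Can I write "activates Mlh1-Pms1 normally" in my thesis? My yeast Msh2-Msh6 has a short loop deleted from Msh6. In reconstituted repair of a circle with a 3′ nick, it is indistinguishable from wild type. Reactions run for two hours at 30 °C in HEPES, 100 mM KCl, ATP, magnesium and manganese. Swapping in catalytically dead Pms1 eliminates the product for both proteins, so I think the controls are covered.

Writing that now could label a seriously impaired protein as normal. Dead Pms1 proves that your product requires incision. However, a mutant can pass that control and match wild type at 100 mM KCl while barely activating the endonuclease at 140 mM. Weak contacts may survive better in lower salt, though that explanation is unproven.

Set up a grid of both proteins, both KCl concentrations and two assays: your repair reaction and thirty-minute nicking. For nicking, drop Exo1, RPA and polymerase, run a denaturing gel, and probe the nicked strand. Make the actual salt totals agree between assays, because storage buffers can contribute tens of millimolar.

Do the grid at least three times, calculating (deletion − background)/(wild type − background) for each condition. If that number shrinks with added salt, report a salt-sensitive defect.

This behavior has not been widely mapped, so find your own upper concentration if wild type struggles at 140 mM. If the deletion holds up throughout, state the concentrations tested and check complementation in yeast before calling it proficient.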